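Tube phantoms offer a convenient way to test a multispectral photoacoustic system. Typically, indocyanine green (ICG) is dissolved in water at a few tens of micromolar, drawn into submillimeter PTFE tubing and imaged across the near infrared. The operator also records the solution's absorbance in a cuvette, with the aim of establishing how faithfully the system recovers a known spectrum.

The customary test blames the scanner for any difference that survives energy correction, but it wrongly assumes that the tube leaves the dye unchanged. ICG adsorbs to PTFE, where it apparently aggregates. Because wall area per volume equals 4/diameter, narrow bores favor this. The image becomes annular, the bands become more even, and the maximum moves roughly 20 nm to the red. That size is established only for limited conditions and is not a correction factor.

A sound test proceeds as follows.

1. Match copper and nickel sulfate solutions to the dye's peak absorbance, and record each cuvette spectrum, A.
2. Image all three with a water blank in identical, equally lit tubes.
3. Examine the cross-sections. A ring confined to ICG indicates adsorption, while rings in every absorber implicate bandwidth or reconstruction.
4. Obtain each background-subtracted mean, S, including the wall.
5. Calculate P(λ) = S(λ) × A_copper(λ)/S_copper(λ).

Judge the calibration by nickel, since copper agrees automatically. When nickel reproduces its cuvette spectrum and ICG does not, examine the dye and tubing and leave the wavelength axis alone.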